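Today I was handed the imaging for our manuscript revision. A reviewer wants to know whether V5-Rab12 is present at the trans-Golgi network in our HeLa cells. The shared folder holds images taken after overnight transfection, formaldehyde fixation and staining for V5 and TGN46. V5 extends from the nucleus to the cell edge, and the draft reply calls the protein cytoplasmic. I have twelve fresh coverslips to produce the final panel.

I can't support that reply yet. Formaldehyde immobilized all the free, overexpressed Rab12, so a Golgi pool could be buried underneath. Neither extra Triton afterward nor moving V5 to the opposite terminus would uncover it. The free protein has to leave before fixation.

My buffer will be chilled 20 mM HEPES, pH 7.2, with 110 mM potassium acetate and 2 mM magnesium acetate. After two gentle rinses, the live cells get 40 µg/mL digitonin in it, on ice, for 5 minutes. Next come a rinse, 5 minutes in 5× buffer, another 1× rinse and finally fixative.

Reports from other labs disagree, so I need my own evidence. I'll divide the coverslips among extracted Rab12, unextracted Rab12, extracted untransfected cells and extracted soluble GFP. If GFP stays in the cytoplasm, I'll lengthen the digitonin step, and if TGN46 looks deformed, I'll shorten it.

Should a Golgi pattern appear, I can tell the reviewer that some Rab12 remains there after extraction. I can't say what proportion is there in living cells.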